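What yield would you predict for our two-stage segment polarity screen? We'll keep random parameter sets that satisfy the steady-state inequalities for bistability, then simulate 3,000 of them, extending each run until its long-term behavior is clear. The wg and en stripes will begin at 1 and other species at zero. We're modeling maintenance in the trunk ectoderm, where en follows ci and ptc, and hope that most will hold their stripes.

Scoring too early is a common concern, but your open-ended runs take care of it.

Notice, though, that your filter asks whether a state can exist, while your simulation asks whether it is reached after erasing the tissue's earlier expression. Where several outcomes are stable, the upheaval of replacing erased components can send a system to the wrong one.

For instance, your filter ensures that CN is high enough to repress en at steady state. Your runs begin with no CN, so WG gets an interval in which to activate en unopposed. I'd expect fewer than one in ten to pattern, subject to your equations and ranges, and you might wrongly decide that the inequalities say little about maintenance.

Starting with the ci and ptc products established should do about six times better, though that may still be under half. For each of the 3,000 sets, solve the one-cell steady state of ci, CI, CN, ptc and PTC with no EN or HH. That subnetwork can oscillate, so use a root finder and several guesses. Replace the zeros with these values everywhere except the en stripe, remembering the wg cells, and report the yield from this start alongside the yield from your original one.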